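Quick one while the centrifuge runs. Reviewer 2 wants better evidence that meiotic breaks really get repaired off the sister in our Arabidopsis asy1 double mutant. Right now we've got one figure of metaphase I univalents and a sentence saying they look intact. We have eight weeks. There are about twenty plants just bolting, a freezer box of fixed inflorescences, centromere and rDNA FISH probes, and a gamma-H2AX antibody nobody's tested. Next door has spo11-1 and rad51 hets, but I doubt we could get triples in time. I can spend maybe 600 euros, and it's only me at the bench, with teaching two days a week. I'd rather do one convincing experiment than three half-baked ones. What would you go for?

I'd do a blind count of fragmentation at anaphase II to early telophase II, using your fixed inflorescences and centromere FISH. Broken chromosomes can look whole at metaphase I, probably because cohesion holds the pieces together. Some cohesion lasts until anaphase II, so even a clean anaphase I can overstate repair.

Compare the double, both singles and wild type, aiming for about 50 cells at that stage per genotype from at least three plants. Tally earlier stages separately, including metaphase II. Score acentric fragments per cell and bridges, and report them by plant. FISH separates true fragments from the laggards and separated chromatids that univalents produce. Zero in 50 puts your upper 95% limit at about 6%, so push the double to 100 if you can. Claim repair only if fragmentation stays near the asy1 level after sisters separate. Count seeds per silique as a cheap check, remembering that univalents keep fertility low even with full repair.

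Ask next door today for fixed rad51 and spo11-1 buds, or sow about 24 seeds from each het and genotype for homozygotes, which should flower by week five or six. The rad51 plants show that you can detect fragments, while spo11-1 shows what univalents do without breaks. Fix fresh buds from your own plants as they come, too, since anaphase II cells are scarce. Allow three weeks for spreads, three for FISH, controls and scoring, and two for writing. Screen with DAPI first and hybridise only slides with the right stages.

The remaining gap is that a mutant making no breaks also stays intact. Breaks are known to form in asy1, so if the same is published for your other mutant, cite both. If that gene could affect break formation, you also need early prophase gamma-H2AX counts, so save time by scoring fragments with DAPI alone. Give the antibody two weeks on fresh, paraformaldehyde-fixed wild-type spreads, with spo11-1 as the eventual negative control. If it fails, try borrowing a proven RAD51 or DMC1 antibody before spending your budget.

Skip the triples, which need at least two more generations. Neither experiment identifies the template directly, so if anaphase II is clean, write that the results are "consistent with intersister repair" and tell the reviewer that end joining isn't formally excluded.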